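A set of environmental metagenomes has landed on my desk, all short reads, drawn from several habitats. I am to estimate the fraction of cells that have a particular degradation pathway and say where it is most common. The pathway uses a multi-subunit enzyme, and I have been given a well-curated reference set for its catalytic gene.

Genes that are all required for a pathway, and travel together in genomes, should give the same per-cell abundance. That gives me a test I need, because good references cannot guarantee where a short fragment came from. The catalytic gene alone could be around tenfold too high and rank the habitats backward, especially if carriers are rare.

First, I'll pick at least three required genes, avoiding any shared with other pathways. Reference genomes will tell me whether they really co-occur and how many copies carriers hold.

Next, I'll search for each separately. Its prevalence is hits divided by gene length and by mean copies per carrier, all over the average hits per length of several universal single-copy genes.

Then comes the central comparison. Within a sample, partner ratios should sit near one, allowing for counting error and the spread among the single-copy genes. I'll also tabulate best-hit taxonomy by gene and habitat. A lineage abundant under one subunit and absent under another is suspect, so I'll redo the calculation with lineages that every subunit supports.

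Where a gene is in excess, I can raise the identity cutoff, search its reads against a general protein database, look for pileups on one reference segment, and inspect neighboring genes in assemblies. A correction that works should draw the partners together.

I'll test habitat differences gene by gene and claim only those on which all agree. Two against one won't do, as both might draw on the same suspect lineages.

If I cannot reconcile them, I'll show every value and favor, for now, the lower ones with plausible taxonomy. False matching is an inferred cause, and thin references could depress the lowest count, so my own data must identify the outlier. Even perfect agreement will show only that cells have the genes, leaving their activity unknown.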